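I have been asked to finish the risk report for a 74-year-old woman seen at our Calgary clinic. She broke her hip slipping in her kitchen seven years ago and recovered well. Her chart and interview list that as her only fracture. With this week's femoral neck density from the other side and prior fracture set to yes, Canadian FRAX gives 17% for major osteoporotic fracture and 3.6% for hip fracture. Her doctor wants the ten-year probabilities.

Does the plain "yes" cover her history? With fractures over two years old, Canadian FRAX runs low after a clinical vertebral fracture or after two or more fractures, because it ignores site and number. Either would have me multiply major risk by 1.3, and multiple fractures would also mean multiplying hip risk by 1.7. But she has had exactly one fracture, at the hip, and FRAX with bone density predicts adequately for that history. I will report 17% and 3.6% as calculated, with her hip fracture noted as usual.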